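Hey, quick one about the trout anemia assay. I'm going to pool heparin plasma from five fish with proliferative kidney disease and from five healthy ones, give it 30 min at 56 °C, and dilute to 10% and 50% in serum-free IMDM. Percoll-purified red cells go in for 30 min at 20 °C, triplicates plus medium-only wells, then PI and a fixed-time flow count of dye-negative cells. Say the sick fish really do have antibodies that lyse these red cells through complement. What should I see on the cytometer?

The comparison depends on sick and healthy plasma differing in antibody while both supply working complement. Heating both pools identically looks like a treatment that cancels, but it removes the very activity through which that difference would appear. Trout complement is particularly heat-labile and is inactivated at roughly 45 °C, so 30 minutes at 56 °C should leave essentially none. Neither serum-free IMDM nor purified red cells replaces it, and using 50% plasma will not compensate. Any surviving antibody can bind but cannot cause complement lysis.

Agglutination is another difference that would not cancel. Antibody in the sick pool could clump cells and lower the fixed-time count without killing them. A large drop would need substantial clumping, which should be evident from scatter, pulse width or microscopy. Heparin can also dampen complement, but that is minor beside the heating, while 20 °C suits trout complement well.

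The cytometer should therefore show about the same number of PI-negative cells in sick plasma, healthy plasma and medium, at both dilutions, with few PI-positive events. This would be a false negative even though the antibodies are present.

To detect them, use fresh or once-thawed, unheated plasma or serum, keeping heated aliquots as the complement-dependence control. Alternatively, coat the cells with plasma, wash, and add the same fresh healthy trout serum to every well, which also corrects for complement depletion in sick fish. The expected result is then a dose-dependent loss of PI-negative cells with sick plasma, which disappears when the complement source is heated.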